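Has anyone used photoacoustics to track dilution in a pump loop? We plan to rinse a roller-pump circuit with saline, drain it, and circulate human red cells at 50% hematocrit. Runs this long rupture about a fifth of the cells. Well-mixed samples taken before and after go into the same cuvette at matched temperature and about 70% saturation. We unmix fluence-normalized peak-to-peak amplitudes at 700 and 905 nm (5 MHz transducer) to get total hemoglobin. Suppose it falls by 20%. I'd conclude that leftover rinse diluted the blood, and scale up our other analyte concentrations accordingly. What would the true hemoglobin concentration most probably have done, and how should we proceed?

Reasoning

Photoacoustic amplitude does follow hemoglobin concentration, so tracking dilution is reasonable in principle, though I can't point to a validation in pump loops. Your matched temperature, cuvette and saturation remove the obvious drifts, and mixing takes care of settling.

Could the rinse explain the fall? A 20% drop needs retained saline equal to a quarter of your blood volume, which is a lot for a drained circuit. Rupture cannot lower true total hemoglobin either, since the released protein stays in the well-mixed sample.

But does the instrument read free and packaged hemoglobin equally? At 700 and 905 nm, blood absorbs weakly and scatters strongly. Scattering by intact cells lengthens light paths and builds up fluence near the illuminated surface. Lysis removes scatterers and raises the refractive index of the surrounding fluid, so the remaining cells also scatter less. It changes the medium in which the pressure is generated too. Normalizing to incident fluence corrects none of this, and unmixing will read a loss at both wavelengths as less hemoglobin. I would therefore expect lysis to lower your amplitude, although I can't predict by how much.

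Most probably, then, true hemoglobin stayed nearly constant, with at most a small dilution, and much of the 20% reflects hemolysis. I am fairly confident of that, and would not scale up the other analytes. Instead, measure total hemoglobin in fully lysed aliquots of the starting blood and final sample with a standard spectrophotometric assay, and apply only the dilution factor that ratio supports.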